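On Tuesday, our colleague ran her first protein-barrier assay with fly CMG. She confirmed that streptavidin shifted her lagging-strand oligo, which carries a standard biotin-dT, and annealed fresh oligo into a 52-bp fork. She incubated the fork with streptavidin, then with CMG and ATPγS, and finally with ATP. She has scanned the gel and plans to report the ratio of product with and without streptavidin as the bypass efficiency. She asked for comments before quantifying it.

Streptavidin reached this short fork before CMG did. Her ratio therefore combines any effect on loading with any effect on passage. That sequence can remove something like half the product even when every loaded helicase gets through, so the ratio cannot yet be called bypass efficiency.

She should repeat the assay by giving CMG two hours on the bare fork at 37°C in 0.1 mM ATPγS, then saturating with the barrier, and then adding 2.5 mM ATP with excess biotin. Her original sequence and a barrier-free sample belong on the same gel. A deficit that vanishes when CMG goes first would point to obstructed loading, though it would not measure loading directly.

Her binding control also needs replacing. Streptavidin is stable on the lone oligo but comes off standard biotin-dT once the strand is paired, so some forks may offer no barrier. She should move to traptavidin or a PEG4-linked biotin, and confirm that the annealed fork stays shifted through a mock reaction with free biotin and no CMG.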